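Why would an abundant, full-length fusion fail to do its job? I've been reading about bacterial proteins delivered into host cells by type IV secretion. Some travel well with an enzyme reporter at only one end, and relatives can favour opposite ends. The reporter may cover a signal or disturb folding. My takeaway is that a placement proven on one protein can obstruct its cousin, however well that cousin is expressed.

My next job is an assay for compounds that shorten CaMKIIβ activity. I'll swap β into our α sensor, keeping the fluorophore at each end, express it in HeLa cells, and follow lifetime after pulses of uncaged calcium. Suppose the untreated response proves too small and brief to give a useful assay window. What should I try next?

I'd be tempted to add more DNA, but I too would be borrowing a cousin's tag placement. My fluorophores are the enzyme reporter, and joining a holoenzyme is my equivalent of delivery. Subunits left without neighbours should miss the phosphorylation that prolongs their activity. I could decide that β is naturally brief, or overlook compounds acting on a sustained phase that my sensor lacks.

The design keeps α intact but appears to impair β assembly in lysate, so sizing comes before any interpretation of amplitude or decay. I'll compare the sensor with singly tagged β by fluorescence detection on Superose 6, looking for late peaks, with a gel to exclude cleavage. I'll also image its autophosphorylation mutant, since matching decays would suggest that sustained activity is already missing.

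Unlike the bacteriologists, I have no free end to move to. If assembly is poor, I'll try different linkers or increasing proportions of untagged β, then repeat sizing and imaging before adding any compounds.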